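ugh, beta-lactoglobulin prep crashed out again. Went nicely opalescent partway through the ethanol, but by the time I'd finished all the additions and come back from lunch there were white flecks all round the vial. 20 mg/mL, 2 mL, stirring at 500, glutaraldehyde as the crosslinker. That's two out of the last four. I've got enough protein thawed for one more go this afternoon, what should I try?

My best bet is that you're overshooting the ethanol, since it looked good partway through. Add it at about 0.5 mL/min, stop at steady opalescence and note the volume.

Before starting, check the pH and bring it to 8.5 to 9 in water or at most 10 mM NaCl. Drift towards the isoelectric point, near 5.2, could explain the hit-and-miss batches.

Glutaraldehyde bridging is the next suspect. Hold back half the suspension, and add about 10 µL of 8% slowly to the rest. Cap both, avoid splashing the walls and watch for 20 minutes. Flecks in both implicate ethanol or pH, while flecks only after crosslinking mean you should halve the dose for the reserve.

If a few still form, spin at 500 × g for 2 minutes and size the supernatant.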